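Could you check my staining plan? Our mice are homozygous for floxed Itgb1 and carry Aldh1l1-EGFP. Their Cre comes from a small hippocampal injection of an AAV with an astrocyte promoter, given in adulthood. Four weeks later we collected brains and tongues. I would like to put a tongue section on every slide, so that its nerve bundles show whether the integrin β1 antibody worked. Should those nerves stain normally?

Yes, they should. Tongue nerves become a doubtful control when Aldh1l1-CreERT2 supplies the recombinase, because their Schwann cells can express Aldh1l1 and lose the floxed protein after tamoxifen. Your Aldh1l1 transgene makes only EGFP, and Cre delivered locally to the hippocampus is not expected to reach Schwann cells in the tongue.

Go ahead with tongue as your positive control. Process it alongside the brain sections, include a slide without primary antibody, and assess deletion by comparing transduced astrocytes with those of mice given a control vector.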